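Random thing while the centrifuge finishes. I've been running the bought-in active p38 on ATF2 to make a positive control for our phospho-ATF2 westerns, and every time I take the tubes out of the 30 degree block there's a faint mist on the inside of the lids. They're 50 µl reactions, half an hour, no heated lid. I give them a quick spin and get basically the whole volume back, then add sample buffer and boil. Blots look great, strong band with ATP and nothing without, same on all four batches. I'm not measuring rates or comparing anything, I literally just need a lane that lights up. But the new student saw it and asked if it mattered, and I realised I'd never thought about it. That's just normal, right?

Yes, that's completely normal. The lids are cooler than the liquid in the block, so a little water evaporates and condenses on them. The enzyme, ATF2 and salts stay behind, and your quick spin puts the water back.

You can tell the student that it starts to matter with reactions of only a few microlitres, or long or hot incubations, where enough water moves to change the concentrations. A PCR machine with a heated lid solves that. For a 50 µl positive control over half an hour, keep doing what you're doing.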